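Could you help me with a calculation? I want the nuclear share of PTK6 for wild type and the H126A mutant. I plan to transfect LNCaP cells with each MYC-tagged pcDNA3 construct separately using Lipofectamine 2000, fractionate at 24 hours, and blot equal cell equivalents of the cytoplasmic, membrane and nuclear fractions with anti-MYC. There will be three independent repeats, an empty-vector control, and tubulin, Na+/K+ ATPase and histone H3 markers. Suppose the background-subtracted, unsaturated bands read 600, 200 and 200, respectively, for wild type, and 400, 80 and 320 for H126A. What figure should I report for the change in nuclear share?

Fractionation divides the protein from one population of cells among three samples. When you load equal cell equivalents, each lane represents the same number of cells, so the background-subtracted, unsaturated bands from the same blot can be added together. The nuclear share is then the nuclear signal divided by the sum of all three fractions for that construct. Both proteins carry the same MYC tag, and each is compared with its own total, so a difference in transfection efficiency or overall signal cancels out of the calculation.

For wild type, the total is 600 + 200 + 200 = 1,000, and the nuclear share is 200/1,000, or 20%. The cytoplasm holds 60% and the membranes 20%.

For H126A, the total is 400 + 80 + 320 = 800, and the nuclear share is 320/800, or 40%. The cytoplasm holds 50% and the membranes 10%.

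Comparing the nuclear bands alone would give 320/200, or 1.6-fold, which understates the change in share because the mutant's total signal is 20% lower. Tubulin, Na+/K+ ATPase and histone H3 tell you how cleanly the fractions separated, and the empty-vector lanes confirm the identity of the MYC band. You do not need to divide each fraction by its marker, since that would put the three signals on different scales and prevent you from adding them.

Calculate the shares separately for each of your three repeats, then give the mean and standard deviation, along with the difference between constructs within each repeat. For these readings, report that the nuclear share of PTK6 rises from 20% for wild type to 40% for H126A, an increase of 20 percentage points, or twofold.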